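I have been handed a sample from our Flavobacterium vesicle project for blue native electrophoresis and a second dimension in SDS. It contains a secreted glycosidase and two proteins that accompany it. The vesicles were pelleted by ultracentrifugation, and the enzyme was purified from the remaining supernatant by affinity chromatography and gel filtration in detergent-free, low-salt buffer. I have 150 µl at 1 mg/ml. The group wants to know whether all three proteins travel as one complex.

Does this need any cleanup first? Detergent extracts of outer membrane vesicles can smear on native gels, possibly because solubilised lipid stays behind after the clearing spin. For those, I would consider diluting in buffer with 0.5% dodecyl maltoside and reconcentrating on a 100 kDa ultrafilter.

This enzyme, though, came from the supernatant and was purified as a soluble protein. No membranes were dissolved into it, so there is no load of membrane lipid to wash away. Filtering would cost material and could let small, unbound components escape.

I will use the ordinary procedure. I will keep the sample cold, spin it briefly, mix it with native sample buffer and load it beside soluble standards, with Coomassie G-250 in the cathode buffer. Afterwards I will cut out the lane, equilibrate it in SDS buffer and run the second gel. Three spots in one vertical line would support a shared complex, whereas different horizontal positions would mean that the proteins migrate separately under these conditions.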